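Dear colleague,

Someone testing cell migration would naturally assume that every cell crossing a porous membrane can be counted on its far side. Yet in long assays some detach and sink, so the poorly adhesive cells vanish from the tally.

A worm biochemist likewise trusts the clear liquid above a debris pellet. Without detergent, though, membrane-bound proteins sink into that pellet and seem depleted. Both workers lose a particular part of their target to a container they never examine. Now to your plan.

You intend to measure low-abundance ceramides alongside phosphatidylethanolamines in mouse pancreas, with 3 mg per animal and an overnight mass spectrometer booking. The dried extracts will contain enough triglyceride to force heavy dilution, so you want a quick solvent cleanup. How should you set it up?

Any cleanup creates such a container, and whatever shares the contaminant's preferences is liable to enter it. Shake your extracts with hexane and methanol, and the hexane becomes your pellet or well floor. It takes some ceramide, and your faintest species could seem absent.

You couldn't guess how much water matters. At 5% of the methanol, it costs over half the ceramide signal you would get without it, with no evident chain-length preference. At 2%, it costs about a quarter, while most fat leaves and phospholipids remain. So add deuterated ceramide before extraction, partition once with 2 mL of hexane and 1 mL of methanol containing 2% water, dry the lower layer, and reconstitute it with less dilution than before.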